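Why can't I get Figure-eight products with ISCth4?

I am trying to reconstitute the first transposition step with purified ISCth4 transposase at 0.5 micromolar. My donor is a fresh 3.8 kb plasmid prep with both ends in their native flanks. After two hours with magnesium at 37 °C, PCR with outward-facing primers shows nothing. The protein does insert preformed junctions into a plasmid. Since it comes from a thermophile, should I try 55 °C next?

Change the donor before the temperature, as extra heat is unlikely to help. Fresh plasmid is mostly supercoiled, which suits ISCth4 as an integration target but can make it appear dead in end joining.

Make one cut in the backbone, away from the ends and flanks, **before adding the enzyme**. Treat that as your standard substrate and put equal supercoiled donor in a parallel tube. Cut the latter after stopping, purely to keep the PCR fair. Add a single-end linear donor and a no-protein tube as controls. Your protein concentration is reasonable, but take several time points.

Look for a band equal to the two primer-to-end distances plus 6–8 bp. Clone it and screen a few dozen colonies, expecting perhaps only a third to be junctions. Their spacers should match the DNA flanking one end or the other.

The evidence here is slim and qualitative, and the idea that supercoiling obstructs a necessary DNA bend is unproven. To distinguish relaxation from an effect of free DNA ends, add relaxed circles and compare all three forms by quantitative PCR.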